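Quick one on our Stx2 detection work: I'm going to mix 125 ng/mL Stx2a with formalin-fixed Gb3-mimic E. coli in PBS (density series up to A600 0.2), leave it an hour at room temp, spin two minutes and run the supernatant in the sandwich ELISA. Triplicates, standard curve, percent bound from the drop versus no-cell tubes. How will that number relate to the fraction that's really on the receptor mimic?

Let's start with what we measure, which is the toxin missing from the supernatant. It could be on the receptor mimic, elsewhere on the cells, or on the tube wall. The no-cell tubes get the same hour and spin, so they largely account for wall losses, and free toxin won't sediment in two minutes.

That leaves nonspecific sticking to the fixed bacteria, which we would count as receptor binding. How big could it be? We have roughly 2 nM toxin and, at the top density, roughly 100 to 200 million cells per mL. Pulling down a substantial share with so little material takes fairly tight binding. The mimic provides that, because the B pentamer grips several closely packed sugars at once. If we allow roughly a million LPS molecules per cell, we have around a hundred per toxin even before optimising anything, and formalin largely spares those sugars. Ordinary bacterial surface in physiological salt has no comparable general means of capturing the toxin, so we would expect a small background, unlikely to rival receptor binding. The fixed parent strain without the mimic would put a number on it, but we have little reason to expect it to change the reading.

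We could also err the other way if a short spin leaves toxin-bearing cells in the supernatant. At normal microcentrifuge speeds, fixed E. coli pellet well, so this should be minor provided we pipette clear of the pellet. We also don't wash the cells, so bound toxin has little reason to come off during separation.

So our percent bound should be a good approximation of the fraction on the receptor mimic, perhaps a slight overestimate. We should see it rise with cell density and flatten as free toxin runs out. It will be least precise at the lowest densities, where we subtract two similar ELISA values.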